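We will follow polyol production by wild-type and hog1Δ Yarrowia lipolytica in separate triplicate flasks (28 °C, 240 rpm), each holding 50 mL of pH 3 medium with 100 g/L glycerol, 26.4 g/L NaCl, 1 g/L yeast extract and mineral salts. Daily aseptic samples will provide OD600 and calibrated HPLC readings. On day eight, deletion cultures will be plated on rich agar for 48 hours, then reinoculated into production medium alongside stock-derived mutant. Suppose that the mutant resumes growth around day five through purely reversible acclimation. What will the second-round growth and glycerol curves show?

Passaging without stress and then rechallenging is a test developed for microbes that divide quickly enough to dilute their physiological history. It relies on substantial growth during the passage and, when followed by OD600, on reasonably dispersed cells.

The first concern is therefore that acclimation could survive plating. On rich agar, Y. lipolytica should complete roughly ten or more doublings in 48 hours if streaked thinly, diluting stored polyols and stress proteins about a thousandfold or more. Polyols are also released or consumed when the osmotic stress ends. Shortening a five-day lag appreciably would require much of that protection to remain, which is unlikely unless the inoculum is scraped from a heavy patch that barely grew. Selection of stable suppressors would behave differently, but purely reversible acclimation excludes it.

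The second concern is that this yeast is dimorphic, and altered shape or clumping in the mutant could distort OD600. However, pH 3 favours the yeast form, both second-round cultures have the same genotype, and HPLC measures glycerol use independently of shape. A scattering artefact could alter the apparent biomass somewhat, but could hardly create or conceal several days of lag.

The replated and stock-derived mutants should therefore give essentially overlapping curves, provided their inocula are prepared alike. Both will show little increase in OD600 for about four to five days, with glycerol remaining near 100 g/L. Growth will then resume around day five, accompanied by a fall in glycerol at similar rates in both. The previously exposed cells will have no meaningful head start, and both cultures will lag well behind the first-round wild type.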